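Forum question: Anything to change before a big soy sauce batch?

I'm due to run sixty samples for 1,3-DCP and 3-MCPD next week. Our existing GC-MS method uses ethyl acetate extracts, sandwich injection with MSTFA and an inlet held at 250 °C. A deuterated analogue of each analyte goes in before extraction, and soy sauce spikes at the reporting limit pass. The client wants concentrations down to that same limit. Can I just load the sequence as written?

Best answer: Yes, run it as written.

Inlet temperature deserves attention when you are building a new MSTFA sandwich method for these compounds or struggling for sensitivity. They give stronger peaks with a constant inlet near 100 °C than at 200–250 °C. Results differ between labs, so in that position you would compare raw areas at 100, 150 and 250 °C on your own GC and take the best setting.

What settles your case is that the soy sauce spikes pass at the reporting limit, with a labeled analogue of each analyte added before extraction. The analogues cancel proportional losses, whether those come from unfinished reaction, poor transfer or breakdown. The spikes show that enough signal survives to measure the lowest concentration your client cares about, in the right matrix. A bigger peak would not change what you can deliver.

Leave the inlet at 250 °C, include your normal blanks and spikes, and report all sixty samples from the analyte-to-analogue ratios.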